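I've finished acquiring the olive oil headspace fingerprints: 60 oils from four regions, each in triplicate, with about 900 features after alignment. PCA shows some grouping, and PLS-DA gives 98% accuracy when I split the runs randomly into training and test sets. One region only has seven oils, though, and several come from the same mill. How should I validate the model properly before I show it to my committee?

Use repeated, nested cross-validation with whole mills held out. A random split of runs puts replicates of the same oil in both training and test sets, so the 98% is probably optimistic. You have at most 60 independent samples, and fewer where oils share a mill.

1. Average each triplicate after checking for failed runs. Colour the PCA by date, run order, mill and harvest year, because validation cannot rescue a region that is confounded with measurement day.

2. Build about five outer folds, keeping each mill together and balancing regions as far as possible, and repeat with 20 to 50 different splits. With few mills, leave out one mill at a time instead.

3. Choose the number of latent variables, trying roughly one to ten, in an inner loop also grouped by mill. Fit scaling, imputation and feature selection on training data only, or information will leak into the test.

4. Report balanced accuracy, the confusion matrix and recall for each region, against a chance level of 25%. Give counts for the small region, where one oil shifts recall by 14 percentage points. The spread across repeats shows stability, but is not a confidence interval.

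5. Run about 1,000 permutations, shuffling region labels between whole mills and repeating the entire procedure, to see whether you beat chance.

Count the mills in the seven-oil region first. With only one, you cannot separate region from mill, and with two or three the estimate will be fragile. In either case, call that region exploratory and show a three-region model as well.

In scikit-learn, StratifiedGroupKFold handles the splitting. PCA followed by LDA, on the same folds, makes a useful simple comparison.

For the committee, show results grouped by oil and by mill, with the latter as your headline. A large gap suggests the model is recognising producers. If you can get more oils, prioritise new mills in the small region, and test the frozen model on them.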